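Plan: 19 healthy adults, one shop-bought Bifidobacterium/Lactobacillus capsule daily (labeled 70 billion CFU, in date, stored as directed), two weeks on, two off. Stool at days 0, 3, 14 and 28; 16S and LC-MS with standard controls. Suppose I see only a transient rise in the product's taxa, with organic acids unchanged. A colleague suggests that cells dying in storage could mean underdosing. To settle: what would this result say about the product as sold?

Your colleague is right that cells die in storage, but manufacturers usually overfill to allow for it, and even a halving would leave 35 billion CFU, still a substantial dose. Serious underdosing would probably require a tenfold or greater loss, which is unlikely in date and properly stored. More importantly, any such loss is part of what a customer buys. It could help explain a null result without invalidating your test of the product. A plate count matters only if you also want to verify the label or make claims about a known live dose.

The readouts do limit the wording. Because 16S detects DNA from dead cells too, the rise shows passage without proving survival. Most organic acids are also absorbed or consumed before excretion, so stool could miss a modest change in production.

The result would say that this product, taken as directed for two weeks by healthy adults, temporarily raises its own taxa in stool, with no detectable persistence two weeks after stopping and no detectable change in the wider community or faecal organic acids. That is a fair finding about the product as sold, within the precision of 19 people, though it leaves clinical benefit untested.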